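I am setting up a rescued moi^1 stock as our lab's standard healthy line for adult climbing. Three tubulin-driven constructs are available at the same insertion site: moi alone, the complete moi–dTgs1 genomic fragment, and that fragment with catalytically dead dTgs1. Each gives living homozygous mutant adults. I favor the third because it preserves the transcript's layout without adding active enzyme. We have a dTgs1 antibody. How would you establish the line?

Choose the complete fragment with active dTgs1. The dead version makes sense only if the mutant chromosome supplies normal dTgs1, and with moi^1 you should expect about half. Both proteins come from one message, although the mechanism of the loss is unsettled. What remains supports survival, but leaves larvae sluggish and some adults with unexpanded wings. Inactive enzyme does not fill that gap.

1. Cross the complete construct into moi^1, matching the genetic background to your wild-type control. Keep the tubulin promoter, which is known to rescue. A native promoter would need separate testing.
2. Collect larvae before unrescued mutants die. Prepare several independent extracts each from wild type, unrescued mutants, moi-only rescues and complete rescues.
3. Blot for dTgs1 within the linear range. Calculate relative abundance as (sample dTgs1/sample loading control) ÷ (wild-type dTgs1/wild-type loading control). Look for a deficit that remains with moi alone and disappears with both genes. A strong band in the dead-enzyme line would not demonstrate activity.
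4. Count larval contractions, and score wing expansion in every adult that emerges. Do this before removing malformed flies, or an incomplete rescue will look better than it is.
5. Compare climbing with wild type of the same background, age and sex. Support for this construct covers protein, survival, morphology and larval movement, so you must establish normal climbing yourself.
6. Address your dosage concern directly. Compare wild-type flies with zero, one and two copies, including matched insertion-site controls. One or two copies are compatible with survival, but check their behavior too. Avoid substituting Gal4-driven dTgs1, which can be lethal in some setups.

Adopt the line once protein is restored and performance matches wild type. Save the other two constructs for working out which protein accounts for which phenotype.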